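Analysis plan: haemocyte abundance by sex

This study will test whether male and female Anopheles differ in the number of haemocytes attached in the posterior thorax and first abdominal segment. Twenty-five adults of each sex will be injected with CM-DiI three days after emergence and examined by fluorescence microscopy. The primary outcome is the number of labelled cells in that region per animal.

The conventional choice would be to score dissected dorsal mounts. However, flight muscle damaged during dissection absorbs CM-DiI, and its signal masks adjacent haemocytes, lowering counts in this region.

Only counts from intact mosquitoes will therefore enter the analysis. Labelled adults will be cold-anaesthetised, restrained dorsal side up without thoracic compression, and scored promptly through the cuticle within predefined landmarks. Any dissection will follow scoring. Because deep cells and those under pigment may remain unseen, we will assess visibility in each sex before comparing mean counts.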